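In at least one SV40-transformed human fibroblast line, cells whose PCNA cannot be modified at lysine 164 (PCNA-K164R) show their illudin S defect late in a DNA fiber assay. IdU tracks are only slightly shortened straight after treatment, but are significantly shorter than the pre-drug CldU tracks when labeled 3 h after washout. Wild-type cells show no significant shortening at that time. Adding IdU immediately, as is usual, therefore risks making a mutant defective in DNA damage tolerance look nearly normal.

By default, label with 25 µM CldU for 30 min, treat with 50 ng/ml illudin S for 1 h, wait 3 h in drug-free medium, then label with 250 µM IdU for 30 min. Include wild-type and vehicle controls. This leaves 4 h unlabeled between pulses, so compare the lengths of the two colors without requiring them to touch. The 3 h wait is not a proven optimum, and fork collapse could contribute to the shortening.

Illudin S must be reduced before it alkylates DNA, so one possibility is that adducts keep forming after washout. This is unproven, and adducts could instead form early while stalled forks and the cell's response build up over hours. The wait helps either way.

In the same fibroblasts, this schedule also reveals shortening after Polκ or RFWD3 depletion. It shows none after BRCA1 or RAD51 depletion, and Polη loss does not sensitize these cells to illudin S, so do not use those three as positive controls.

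The lag could differ with another cell line, dose or related drug. In those cases, run wild-type cells and a PCNA-K164R or Polκ-depleted control with waits of 0 and 3 h, each with drug and vehicle. If drug-dependent shortening separates the control from wild type clearly and equally at both times, you can drop the wait, but retest any normal-looking mutant with it. Otherwise, keep the wait, and trust a negative result only once the deficient control shows shortening.

For UV, a workable recipe is 8 J/m² between consecutive 30 min CldU and IdU pulses, with no wait. That does not establish that every agent that damages DNA immediately can do without one. With another agent, try a delayed label before calling a mutant normal. With illudin S, start with the 3 h wait.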